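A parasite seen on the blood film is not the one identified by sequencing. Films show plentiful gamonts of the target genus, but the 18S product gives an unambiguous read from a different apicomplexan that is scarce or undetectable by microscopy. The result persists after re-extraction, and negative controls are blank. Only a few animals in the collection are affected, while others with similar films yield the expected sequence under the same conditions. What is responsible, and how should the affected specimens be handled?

The likeliest explanation is co-infection with preferential amplification. Many 18S primers amplify several apicomplexan groups, and a scarce parasite can dominate if it matches them better or gives a shorter product. In reptiles, HepF300/HepR900 can favour Schellackia or Lankesterella over the Hepatozoon they were designed for, even when those parasites are sparse in blood. Sanger sequencing can miss templates below roughly 10 to 20% of the product, so a clean read does not establish a single infection. The other animals probably just lack the competitor.

Next, the gamonts in these animals may belong to a variant with a primer site mismatch, leaving the second parasite as the only efficient template. Less likely, the film and blood are mismatched, or the blood was contaminated at collection, neither of which re-extraction or blank controls would reveal. Check the labels and resample if possible. Have the films read independently too, since Lankesterella and Schellackia sporozoites can pass for hemogregarine gamonts.

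The quickest test is to align your primers against both parasites, looking especially at the 3′ ends, then amplify the existing extracts with a separate selective pair for each, such as HEMO1/HEMO2 if the target is a hemogregarine. Use different binding sites, ideally spanning an original primer site, include an animal that gave the expected sequence as a control, and sequence the products. Recovering both organisms confirms co-infection. Intact original sites in the target point to competition, whereas mismatches point to a variant. If only the unexpected organism appears again, revisit the morphological identification.

If selective primers are unavailable, clone the product and sequence 20 to 30 colonies, or use amplicon deep sequencing. Both inherit the original PCR bias, so a different primer pair or a mitochondrial marker is the better fallback when the target remains missing. Repeating the same PCR is unlikely to help.

Keep the specimens in the dataset, recorded as target genus positive by microscopy, second apicomplexan detected by sequencing, and co-infection suspected. Retain the films, blood and extracts, and do not attach the sequence to the gamonts in descriptions or database submissions. Any animal with the unexpected read and a negative film also needs the selective PCR before you record the target as not detected, because films miss light infections. Finally, screen the whole collection with the assay for the second parasite, as it may be hidden in other animals.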